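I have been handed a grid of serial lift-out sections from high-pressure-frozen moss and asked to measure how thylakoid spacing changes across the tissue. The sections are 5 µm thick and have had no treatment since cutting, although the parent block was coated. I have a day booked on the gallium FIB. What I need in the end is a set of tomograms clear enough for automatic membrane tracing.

Tracing could be confused by curtaining streaks, so I need continuous platinum on each leading face. Simply polishing and coating won't deliver that, however low my current, because the bare tops probably imprint grooves on the faces.

I'll therefore give the tops about 20 seconds of organometallic platinum first, polish the faces through it at 1 nA, and then coat them for about 60 seconds.

The evidence is thin and other groups' results are mixed. I'll check my first lamella by cryo-TEM for solid platinum and even thickness before continuing.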